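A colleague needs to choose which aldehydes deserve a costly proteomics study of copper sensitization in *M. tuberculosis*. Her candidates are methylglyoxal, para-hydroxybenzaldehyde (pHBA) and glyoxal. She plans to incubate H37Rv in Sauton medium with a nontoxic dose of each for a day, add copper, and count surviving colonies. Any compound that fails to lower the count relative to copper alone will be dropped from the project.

Move the methylglyoxal addition to the moment the copper goes in. It is a strong sensitizer on that schedule, whereas working experience is that pretreatment raises survival, so her plan could discard an excellent proteomics candidate. Keep the 24-hour lead for pHBA, which works that way at 1.2 mM.

Glyoxal cannot borrow a schedule from either compound. She should test it both a day ahead and with copper, using matched controls and independent repeats, and vary dose and lead time before dropping it. Each compound should then enter proteomics on a schedule that increases killing.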